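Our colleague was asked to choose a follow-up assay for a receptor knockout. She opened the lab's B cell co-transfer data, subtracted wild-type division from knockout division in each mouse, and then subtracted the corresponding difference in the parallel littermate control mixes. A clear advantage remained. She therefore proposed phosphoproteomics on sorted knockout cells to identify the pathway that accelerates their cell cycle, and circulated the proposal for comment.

The proposal needs evidence that anything accelerated. Knockouts competing for limited help may slow their wild-type partners, and that loss survives her control subtraction. She should reanalyze the highly divided fractions as two between-mouse comparisons, each with a confidence interval: knockouts minus littermate control cells, and partners of knockouts minus partners of controls. A rise in the first would justify looking for a proliferation pathway. If a fall in the second explains most of the advantage, the money is better spent studying how knockouts suppress their neighbors.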